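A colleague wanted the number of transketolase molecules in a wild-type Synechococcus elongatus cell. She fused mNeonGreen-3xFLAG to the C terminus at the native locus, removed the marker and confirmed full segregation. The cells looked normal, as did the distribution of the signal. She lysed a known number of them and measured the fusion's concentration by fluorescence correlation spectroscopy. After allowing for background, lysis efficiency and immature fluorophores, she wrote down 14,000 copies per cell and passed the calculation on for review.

The measurement describes the tagged strain. The better estimate for wild type is about 28,000 copies.

In this organism, expect this tag to lower a protein's abundance by about half, even with native regulatory sequences and even for a core metabolic enzyme. Using a spectrometer instead of a camera makes no difference. Her corrections recover molecules that escaped detection, but the tagged cells probably held fewer molecules to begin with.

I recommend these revisions.

1. Keep the segregated, markerless strain, since a retained selection cassette can raise the signal.

2. Divide the count by r, the ratio of abundance in tagged cells to abundance in wild type. Until r is measured, use 0.5, giving 14,000 / 0.5 = 28,000. This is by far the most important change.

3. Label the result provisional. The default rests on few proteins, and this one could lose more than half or nothing at all. It would not apply to a Sec-exported protein, or to a fusion that mislocalized, changed cell shape or failed to segregate.

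4. If accuracy matters, grow about four cultures of each strain side by side and analyze whole-cell lysates by mass spectrometry. Calculate r from native transketolase peptides present in both forms.

5. Normalize those signals to the bulk proteome. Inspect any binding partners, but do not use them as loading controls, because they can fall along with the tagged protein.

6. Run a western blot for free fluorophore, which would inflate the molecule count.

7. Compare the corrected value with an independent absolute measurement from similarly grown, untagged cells, and examine the ratio. A good correlation across proteins would settle nothing, since halving every value leaves a correlation unchanged.

Her report should give both the tagged count and the wild-type estimate, with the assumed ratio beside them.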